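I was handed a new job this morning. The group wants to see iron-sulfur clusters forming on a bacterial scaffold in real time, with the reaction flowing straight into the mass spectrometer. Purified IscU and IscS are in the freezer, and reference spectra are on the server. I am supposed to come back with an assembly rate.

The enzyme has to work in whatever I spray, so that choice comes first. I would normally grab ammonium acetate, but it inhibits this reaction. I will make oxygen-free 200 mM ammonium formate at pH 8.0 instead.

That still costs some activity. To learn how much, I will run matched anaerobic cuvettes in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0, and divide their initial slopes at 456 nm. Only then will I interpret the mass spectra, checking their timing against the formate cuvette and labeling my rate as specific to that buffer.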